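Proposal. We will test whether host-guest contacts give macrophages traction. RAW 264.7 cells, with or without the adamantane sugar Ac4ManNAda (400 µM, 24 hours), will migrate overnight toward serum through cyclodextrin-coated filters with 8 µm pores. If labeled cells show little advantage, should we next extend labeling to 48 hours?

Review. Longer labeling gives a probe more time to act on the cells whose behavior you measure. Labels can change their subjects: MitoTracker Red can make plant mitochondria look longer than they otherwise would. Here, cells made more motile by their tag would pass for cells with better traction.

Forty-eight hours should improve labeling, but it also activates this line without cyclodextrin. CD11b rises, and CD86, F-actin and migration reach roughly lipopolysaccharide-induced levels, although nitric oxide stays flat. Soluble adamantanes partly copy this and plain ManNAc does not, so the cage is probably to blame.

Extend the exposure, but add tag-only (amantadine, up to 800 µM) and sugar-only (fivefold ManNAc, dose-matched Ac4ManNAc) groups on uncoated filters. Assess traction within one labeled batch, using uncoated, coated and amantadine-preblocked coated filters.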